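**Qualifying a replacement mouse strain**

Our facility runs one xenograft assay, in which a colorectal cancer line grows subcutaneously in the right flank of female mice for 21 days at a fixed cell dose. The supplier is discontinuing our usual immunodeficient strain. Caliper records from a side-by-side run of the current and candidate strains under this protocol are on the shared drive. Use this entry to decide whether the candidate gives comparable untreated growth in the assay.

1. **Use the flank records as they stand.** Hosts that match at one site can differ at another, so a second site is needed when a result will be applied elsewhere or generalized. Our only assay uses the site already tested, so that concern does not arise.

2. **Write down the acceptable range for the volume ratio before opening the records.** This keeps the results from influencing the standard.

3. **Confirm matching ages and cell preparations, and count failed engraftments.** Mismatches can mimic strain effects, and poor engraftment can disqualify a host.

4. **Calculate day 21 volumes as length × width²/2, then take logarithms.** Variation tends to increase with tumor size.

5. **Exponentiate the difference between strain means and its confidence limits.** This gives the candidate-to-current ratio and its uncertainty.

6. **Accept the candidate if engraftment is adequate and the whole interval lies within the range.** A nonsignificant difference alone could simply reflect too few mice.

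7. **Record the approval for this line, flank site, dose and duration.** Those are the conditions that were compared and that the assay uses.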